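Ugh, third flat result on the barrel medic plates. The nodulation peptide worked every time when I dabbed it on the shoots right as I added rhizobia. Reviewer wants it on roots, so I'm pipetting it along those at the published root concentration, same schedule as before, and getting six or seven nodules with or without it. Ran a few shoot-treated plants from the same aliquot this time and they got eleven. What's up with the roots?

My bet is timing, since your shoot control clears the aliquot. If it's a CEP, it promotes nodulation through CRA2 in the shoot. Dabbing delivers it directly, whereas a root dose needs about two days' head start, probably because the endodermis slows entry. The root zone only stays susceptible for about two days after inoculation, so yours likely arrives too late. It also diffuses into the agar, so check whether the published concentration meant continuous exposure.

I'd put it in the cooled agar, typically at 1 µM, and start seedlings on it two or three days before inoculation. Alongside, run plants moved onto peptide at inoculation, plus vehicle and shoot controls, about 20 each. If only pretreatment works, it was timing, and if both work, it was exposure. Keep shoots off the agar so the reviewer can't blame direct contact, and stick to your usual shoot dose, since 1 µM there can reduce and delay nodulation.

If neither works, try 1 and 10 µM in pouches, refreshed every two days.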